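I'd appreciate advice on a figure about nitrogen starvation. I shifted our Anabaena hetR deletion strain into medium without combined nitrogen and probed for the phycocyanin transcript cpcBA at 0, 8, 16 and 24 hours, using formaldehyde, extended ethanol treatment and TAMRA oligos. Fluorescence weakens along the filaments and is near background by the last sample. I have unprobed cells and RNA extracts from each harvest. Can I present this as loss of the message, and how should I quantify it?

Yes, the ordinary reading fits. A blank at one day is suspect in heterocysts, whose newly made envelope probably shuts probes out for a while. With those cells you would continue to about 48 hours and look for renewed labeling in mature ones. A hetR deletion strain does not differentiate, however, so that envelope never forms and you have no reason to lengthen the series on its account.

Outline the cells and measure both probe and pigment channels under constant settings. For each harvest, obtain k by dividing probe-channel intensity by pigment-channel intensity in your unprobed filaments. Then compute corrected signal = probe channel − k × pigment channel for the probed cells. This matters because starving cells bleach, and fading pigment would exaggerate the fall in raw fluorescence.

Plot corrected values against time, summarized by independent culture. Include your routine specificity and ribosomal probe controls, and confirm the trend by RT-qPCR on the extracts. If the decline survives correction, describe cpcBA mRNA as approaching the detection limit by 24 hours.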